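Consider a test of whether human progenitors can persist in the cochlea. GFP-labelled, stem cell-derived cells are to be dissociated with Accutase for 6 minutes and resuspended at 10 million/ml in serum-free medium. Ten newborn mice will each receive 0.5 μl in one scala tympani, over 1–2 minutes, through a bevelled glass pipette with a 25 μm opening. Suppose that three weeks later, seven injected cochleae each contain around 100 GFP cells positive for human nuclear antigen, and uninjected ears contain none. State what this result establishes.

Each injection nominally delivers 5,000 cells, so 100 cells at three weeks is about 2% of the dose. One might wonder whether the narrow tip killed many on the way in. However, a 25 μm opening is wider than a typical dissociated progenitor, roughly 10–15 μm, and the flow is only 0.25–0.5 μl per minute, so extensive shear damage is unlikely. More importantly, any such loss would lower the final count. It could not produce labelled cells three weeks later, and the question is whether any persist.

GFP and human nuclear antigen in the same cells identify them as graft-derived, while the negative uninjected ears argue against background fluorescence or nonspecific staining.

The result establishes that the transplanted human cells, or their descendants, can persist in the newborn mouse cochlea for at least three weeks, in this case in seven of ten recipients at around 100 cells per positive cochlea.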